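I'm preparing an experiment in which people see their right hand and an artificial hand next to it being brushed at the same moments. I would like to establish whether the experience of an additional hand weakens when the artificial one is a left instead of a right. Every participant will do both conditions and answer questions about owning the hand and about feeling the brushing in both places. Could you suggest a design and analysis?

People keep reporting touch on both hands when the rubber hand is from the wrong side, even though their sense of owning it declines. A combined questionnaire score therefore understates the effect you want and can miss it altogether. I would proceed as follows.

Specify ownership as the primary outcome now, and include a statement that names no side, such as "The artificial hand was part of my body". You may average several ownership statements, but give touch its own score.

Recruit about 25 people, which provides 80% power if the paired effect is around the rough planning value of dz = 0.6. Counterbalance the conditions. Place each model directly beside the brushed hand, because a left one lying where the hidden left hand is felt can become owned too.

Then run a paired test of ownership with the right model against ownership with the left, and present touch alongside it. If ownership is reliably lower with the left model, report that the illusion depends on side, regardless of how strongly people endorse the touch statement.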